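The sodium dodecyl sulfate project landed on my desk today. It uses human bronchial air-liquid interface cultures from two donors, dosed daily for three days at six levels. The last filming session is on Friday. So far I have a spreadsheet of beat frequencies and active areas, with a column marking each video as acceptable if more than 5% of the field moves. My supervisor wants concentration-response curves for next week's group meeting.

That column can't tell me whether anything survived. Both readouts come from changing pixel intensity, and either can climb again in mostly dead tissue, making harsh doses look mild.

On Friday I'll add resazurin viability, lactate dehydrogenase release and resistance for the inserts I film. Any with low viability plus heavy enzyme leakage or barrier collapse will be reported as cytotoxic and withheld from both curves. Quiet but living cultures keep their area values. Half of vehicle viability is only a provisional cutoff, so I'll check it against pilot histology before committing.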